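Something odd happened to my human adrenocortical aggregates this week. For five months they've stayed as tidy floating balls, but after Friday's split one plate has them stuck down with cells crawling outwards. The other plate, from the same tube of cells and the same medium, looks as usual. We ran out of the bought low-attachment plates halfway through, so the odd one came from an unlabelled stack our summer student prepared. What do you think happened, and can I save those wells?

Most likely the student's plates are uncoated or have patchy poly-HEMA or agarose. Adrenocortical aggregates readily spread on exposed plastic, so they're probably healthy and worth saving.

Today, nudge them off with medium from a wide-bore tip. If they cling, try Accutase for 3 to 5 minutes at 37°C, spin at 200 g for 3 minutes, and transfer to bought low-attachment plates. Until those arrive, coat wells with sterile 1.5% agarose and let it set. They should round up within a few days.

Leave the flat outgrowth behind, as it may be stromal or dedifferentiated. Keep the rescued aggregates separate until their cortisol output matches the good plate's, and ask the student how the stack was made before anyone else uses it.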